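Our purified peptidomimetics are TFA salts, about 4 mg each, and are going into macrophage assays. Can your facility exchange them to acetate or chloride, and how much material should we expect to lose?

Both exchanges are feasible at 4 mg, though availability, price and turnaround would need confirming with the facility before you send samples. I'd choose chloride unless your compounds are acid sensitive. As planning figures, allow for losing 5 to 15% with chloride and 20 to 30% with acetate, and more for hydrophobic compounds that stick to surfaces.

For chloride, dissolve at about 1 mg/mL in 5 mM hydrochloric acid, freeze promptly and lyophilize. Do this three times, then once from water. Everything stays in one low-binding tube, which keeps recovery high and makes it easy to do in your own lab. Try about 0.2 mg first and check by LC-MS that the modified backbone survives.

Acetate is better for acid-sensitive compounds, but lyophilizing from acetic acid won't reliably displace TFA. Pass the sample through a small column of strong anion exchange resin in its acetate form, rinse with dilute acetic acid and lyophilize. Alternatively, load a C18 cartridge, wash with 0.1 M ammonium acetate followed by dilute acetic acid, and elute with aqueous acetonitrile. Keep all washes until you have confirmed recovery.

Expect the powder to weigh less even with perfect recovery, since each TFA replaced removes about 78 Da for chloride or 54 Da for acetate. Measure recovery by UV or HPLC peak area, and recalculate your stock concentrations. Residual TFA needs fluorine NMR or ion chromatography, as routine positive-ion LC-MS won't show it.

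You may not need the exchange if you are dosing at low micromolar concentrations or below, where a matched sodium trifluoroacetate control will show whether the counterion matters. With macrophages, endotoxin is often the bigger confounder, so use endotoxin-free water and tubes and test the final stocks.

With your request, include each compound's structure, solubility, acid sensitivity and highest assay concentration, and hold back 0.5 mg as a reference.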